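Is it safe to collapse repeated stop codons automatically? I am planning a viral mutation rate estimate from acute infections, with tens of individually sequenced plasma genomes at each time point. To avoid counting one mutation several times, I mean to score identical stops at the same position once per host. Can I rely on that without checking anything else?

You need one check first, which is a screen for host editing. Identical stops do arise independently at APOBEC3 sites in HIV-1 cellular DNA, even in small samples, and collapsing them can throw away more than half the stops. Look for signatures such as G-to-A changes in tryptophan codons. Keep those sites under their own rate, and merge there only when something like shared rare mutations outside editing contexts shows a common ancestor.

For the rest, yes, once per host across all time points is a workable default for your design. Repeated stops do occur in acute hepatitis C, and chance matches are negligible at that depth when sites mutate at similar, ordinary polymerase rates. One mutation is the probable source, though a hotspot or artifact is possible.

Whether the resulting rate is more accurate remains an open question, and it probably stays too high because reverse transcription errors and inherited singletons are untouched. Deep sequencing, cloned or bulk PCR products and chronic infection would require checking each repeat before merging. For your samples, separate the editing sites, collapse the other repeats, and publish the uncollapsed rate as well.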